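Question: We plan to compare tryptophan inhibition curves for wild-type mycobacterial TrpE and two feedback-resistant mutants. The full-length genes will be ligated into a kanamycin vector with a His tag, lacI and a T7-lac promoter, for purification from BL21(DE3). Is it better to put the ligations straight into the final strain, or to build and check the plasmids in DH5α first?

Best answer: Passing a deregulated enzyme's gene through an extra host can cost you the clone. These sorts of trpE alleles can fail in DH5α under the constitutive hsp60 promoter, probably because their activity poisons the cell, and then going directly to the destination organism makes sense.

For that to happen, the gene must be expressed. Yours depends on T7 RNA polymerase, which DH5α lacks, and feedback-resistant trpE can be cloned in inducible T7 vectors.

Take the usual DH5α route, which gives better transformation and cleaner plasmid. Pick a few colonies per construct, sequence the inserts, and move the confirmed plasmids into BL21(DE3) for induction.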